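A promoter reporter is meant to show how strongly a regulator controls a gene. In *Vibrio fischeri*, workers often delete a polysaccharide gene to make cultures less sticky. For unknown reasons, a regulator can then appear to repress a promoter that it barely affects in intact cells.

Wheat geneticists locate DNA markers by testing lines that lack a chromosome's end. One standard line retains some supposedly missing markers, possibly on another chromosome, so they get mapped too near the centromere. In both cases, a stock chosen for one property has another that shapes the answer.

**Worked case**

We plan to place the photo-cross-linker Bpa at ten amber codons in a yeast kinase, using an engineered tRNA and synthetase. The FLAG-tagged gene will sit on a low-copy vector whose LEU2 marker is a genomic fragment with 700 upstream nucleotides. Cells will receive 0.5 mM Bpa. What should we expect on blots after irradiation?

Here too, a ready-made component is trusted to do only its advertised job. Whatever else it does will be credited to the subject of the experiment. The vector corresponds to the bacterial strain or wheat line, and its marker brings along neighbouring DNA. If that DNA interferes, cross-links will be faint, and real contacts may be scored as absent.

The particular suspect has to be known. In multicopy pESC-LEU, a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon is reported to greatly reduce Bpa incorporation, by an unsettled mechanism. A low-copy vector may suffer too, but that is untested.

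Search your upstream sequence, since maps can omit the gene. In pESC-LEU, deleting the HpaI–SfoI segment inactivates it. If those sites are unsuitable here, use inverse PCR, sparing the LEU2 promoter. Before building all ten mutants, compare one known contact on stock and repaired backbones. Interference should show as a stronger cross-link after repair.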